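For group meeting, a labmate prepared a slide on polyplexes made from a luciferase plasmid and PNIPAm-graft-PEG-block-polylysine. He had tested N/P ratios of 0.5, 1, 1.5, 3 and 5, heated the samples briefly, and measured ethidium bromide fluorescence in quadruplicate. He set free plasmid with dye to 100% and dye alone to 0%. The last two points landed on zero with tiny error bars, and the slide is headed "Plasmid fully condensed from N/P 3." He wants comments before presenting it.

The heading should wait, because the zero on this graph may be set too high. Even without plasmid, this copolymer can remove around a quarter of ethidium's fluorescence. A polyplex well that ties with dye alone may therefore include real signal from exposed DNA. Small error bars cannot reveal an offset common to all four replicates.

He should repeat the titration with five plasmid-free controls, one per polymer concentration, carrying the same dye and buffer through the same incubation and heating. Each point becomes 100 × (polyplex − matching control)/(free plasmid − dye alone), with all readings taken from one plate. Supposing free plasmid is four times as bright as dye alone, losing a quarter of the background would move his zeros to about 8%. The size of the loss is not well established, so only his own controls can settle it.

For now he can show a range marked as provisional. The eventual heading should refer to relative dye accessibility, backed by a corrected plateau and a retardation gel. A statement about condensation needs light scattering too.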